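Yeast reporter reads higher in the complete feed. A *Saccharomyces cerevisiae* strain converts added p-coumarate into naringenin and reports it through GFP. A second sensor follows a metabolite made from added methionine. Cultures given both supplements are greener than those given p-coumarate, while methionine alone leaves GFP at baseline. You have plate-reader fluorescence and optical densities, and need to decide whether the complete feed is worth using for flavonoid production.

Possible cause: One supplement may be amplifying the response to the other. It need not supply the ligand or activate the sensor alone, since changes in uptake, enzyme regulation or physiology can also raise fluorescence. Neither a pathway diagram nor single-supplement controls can exclude this.

Check: Using unsaturated doses, grow four sets of biological replicates side by side: unsupplemented, p-coumarate (A), methionine (B), and both. Read both channels by cytometry to separate brightness from cell number. Enter the GFP means into E = (F_AB − F_B)/(F_A − F_none). If E exceeds 1 beyond replicate variation, titrate methionine downward and retest without the second sensor.

Remedy: Quantify naringenin by HPLC before choosing the feed, as brighter yeast may contain no more product. If an enzyme plausibly links the pathways and is dispensable, delete it, rerun all four sets and recalibrate both sensors.

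Scope: Removing QsuB stops quinate from boosting the benzoate-driven muconate signal in *C. glutamicum* ΔcatB, but that evidence covers one bacterium in rich medium. Only your own controls can establish what happens in yeast.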